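Why might a ranking mislead even when it repeats perfectly? Silencing RNAs are often tested against a target attached to a fluorescent gene. Those cutting far from that gene can look weak, perhaps because the RNA folds differently or translation carries on.

Breeders face something similar when judging fungal resistance by plant height. Fast-developing Arabidopsis families tend to be less stunted yet more colonised, so development probably colours the ranking. In both cases, an unintended variable seems to contribute.

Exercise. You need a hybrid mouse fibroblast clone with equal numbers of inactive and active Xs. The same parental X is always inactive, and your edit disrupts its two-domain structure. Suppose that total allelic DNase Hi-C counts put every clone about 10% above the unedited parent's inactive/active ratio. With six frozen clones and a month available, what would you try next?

Solution. All the clones share a structural change, and a score sensitive to structure would shift them all regardless of quantity. Folding is the probable counterpart of cutting position or developmental speed. In the few lines examined, intrachromosomal pairs overstate the inactive X, so recloning might replace perfectly good cells.

Reanalyse first, using interchromosomal pairs alone. Division by the parent leaves any extra inflation caused by editing. Remove pairs linking the two Xs, assign each end by its own variants, and normalize the X ratio to balanced autosomes. Clones with equal numbers should return to about 1. Confirm your choice with genomic DNA.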